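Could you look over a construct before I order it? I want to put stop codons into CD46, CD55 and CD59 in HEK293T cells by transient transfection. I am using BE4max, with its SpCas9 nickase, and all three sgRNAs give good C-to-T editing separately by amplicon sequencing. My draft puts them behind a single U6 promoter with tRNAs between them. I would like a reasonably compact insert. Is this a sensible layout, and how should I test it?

Separating guides with tRNAs is the standard approach, and its drawback is about 70 extra bases per junction. That cost can be needless with engineered, RuvC-dead Cas12j-8 editors, which can use plain repeat-spacer arrays in HEK293T cells despite lacking the processing activity seen in vitro. Your editor uses SpCas9, though. It does not cut a chain of sgRNAs apart, and a single transcript should include a way to release them. Keep your tRNAs.

Build U6, first sgRNA, tRNA, second sgRNA, tRNA, third sgRNA and terminator. Give each sgRNA its full scaffold, and check for internal runs of four or more Ts that could end transcription early. Cellular RNase P and RNase Z will cut at the tRNA boundaries.

Then transfect replicates with the cassette, each sgRNA alone and a mix of the three plasmids, using the same editor dose and total guide DNA throughout. Compare conversion at the intended cytosine in each gene. If the cassette keeps up with the mix, use it. If one guide lags only in the cassette, try moving it to another position.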